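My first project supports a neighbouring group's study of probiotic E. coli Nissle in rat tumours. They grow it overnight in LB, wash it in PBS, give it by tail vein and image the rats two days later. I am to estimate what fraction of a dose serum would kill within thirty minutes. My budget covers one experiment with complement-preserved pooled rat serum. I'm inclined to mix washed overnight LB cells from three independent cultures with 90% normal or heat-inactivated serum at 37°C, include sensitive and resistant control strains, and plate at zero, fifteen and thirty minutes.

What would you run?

Your choice of washed overnight cells is the right one. Serum sensitivity varies with growth phase and medium, and it would be tempting to switch to the exponential cultures often used in killing assays. Your neighbours inject overnight LB cells washed in PBS, though, so switching would give you a number for bacteria the rats never receive.

The serum conditions also fit the question. At 90% and 37°C you are close to what the cells meet in plasma, and the rat pool avoids a species mismatch. Complement can decay during handling, making a vulnerable strain look resistant, but your sensitive control would expose a serious loss. The resistant strain and heat-inactivated serum help separate complement killing from general toxicity or losses in handling. Clumping could lower colony counts without killing, although antibody-driven clumping should largely appear in the heated serum too. Regrowth is unlikely to hide much, since stationary cells have little time to divide in thirty minutes.

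Nissle has a truncated O antigen, so I would not be surprised by substantial killing, though its capsule and growth state make the extent hard to predict. If killing is fast, your three time points will describe the kinetics poorly, but you only need the fraction lost by thirty minutes. That figure will describe this serum pool, with the three cultures capturing variation between bacterial preparations. It will not measure clearance in a rat, where the liver and spleen also remove bacteria, and even heavy killing could leave enough survivors to colonise a tumour.

I would run the experiment as you have described it. For each culture, report one minus the ratio of the thirty-minute count to the starting count, with the heat-inactivated result alongside, and give a lower bound on killing if no colonies survive.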